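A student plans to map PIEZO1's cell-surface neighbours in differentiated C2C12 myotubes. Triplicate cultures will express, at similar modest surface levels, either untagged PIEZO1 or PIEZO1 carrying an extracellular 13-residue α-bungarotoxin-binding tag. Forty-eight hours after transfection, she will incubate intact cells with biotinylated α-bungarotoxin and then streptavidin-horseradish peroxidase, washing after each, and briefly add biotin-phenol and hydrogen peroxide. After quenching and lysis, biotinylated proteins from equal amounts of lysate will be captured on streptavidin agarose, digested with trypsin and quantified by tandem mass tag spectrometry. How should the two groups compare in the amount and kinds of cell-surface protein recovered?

The comparison depends on α-bungarotoxin binding only where the tag is. That works in cells such as HEK293, which have essentially no toxin-binding sites of their own. However, the tag mimics the toxin-binding site of the nicotinic acetylcholine receptor, and differentiated C2C12 myotubes express the muscle form of that receptor abundantly on their surface. The toxin binds it almost irreversibly, so washing will leave peroxidase on the receptors in both groups.

For this to be negligible, tagged PIEZO1 would have to supply most of the binding sites. As a rough estimate, myotubes carry tens to hundreds of receptors per square micrometre, and thousands within clusters. Modestly expressed PIEZO1 is more likely to reach a few to tens of channels per square micrometre, and only in transfected cells. Even with three tags per channel, the receptor should dominate. Nonspecific sticking of streptavidin-peroxidase should be minor by comparison.

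The untagged control will reveal this background, but cannot restore the lost contrast. If the tag adds a tenth to the labelling of a given protein, the ratio is only 1.1 before any compression in the mass tag measurement. Real neighbours that are also labelled around receptors would be discarded as background.

I would therefore expect both groups to yield substantial, similar amounts of largely the same surface proteins, including acetylcholine receptor subunits and nearby adhesion and matrix proteins such as integrins, dystroglycan and laminins. PIEZO1 itself may be enriched in the tagged group, but a clean neighbour map is unlikely. She should first stain untagged myotubes with fluorescent toxin to confirm this, then switch to an extracellular HA or FLAG tag with antibody-directed peroxidase. Simply pre-blocking with unlabelled toxin would block the tag too.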